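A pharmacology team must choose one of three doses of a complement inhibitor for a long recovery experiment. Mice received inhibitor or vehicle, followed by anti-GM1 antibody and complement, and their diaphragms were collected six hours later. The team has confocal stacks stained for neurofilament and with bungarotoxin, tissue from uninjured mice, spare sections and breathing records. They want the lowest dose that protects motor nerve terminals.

**Can the dose be chosen from neurofilament intensity over endplates?**

That would be unsafe. At six hours, damaged neurofilament can lie in pieces that still stain. Vehicle mice then appear protected, the dose-response curve flattens, and an inadequate dose can look as good as an effective one.

**What should be plotted against dose?**

Plot each mouse's percentage of normal terminals. Fix criteria using injured and uninjured pilot tissue, then pick at least 100 endplates per mouse by bungarotoxin alone. Working blind through the stacks, call each terminal normal (continuous branches), fragmented (disconnected pieces, however bright) or absent (background only). Calculate 100 × normal / (normal + fragmented + absent), and report all three categories.

**How does the team then choose?**

Using mice as replicates, take the lowest dose that comes within a prespecified margin of the uninjured score, allowing for uncertainty. Confirm that antibody deposition is similar across groups, and compare the choice with complement staining and breathing. Recovery still needs its own measurement, because early fragmentation does not establish permanent denervation.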